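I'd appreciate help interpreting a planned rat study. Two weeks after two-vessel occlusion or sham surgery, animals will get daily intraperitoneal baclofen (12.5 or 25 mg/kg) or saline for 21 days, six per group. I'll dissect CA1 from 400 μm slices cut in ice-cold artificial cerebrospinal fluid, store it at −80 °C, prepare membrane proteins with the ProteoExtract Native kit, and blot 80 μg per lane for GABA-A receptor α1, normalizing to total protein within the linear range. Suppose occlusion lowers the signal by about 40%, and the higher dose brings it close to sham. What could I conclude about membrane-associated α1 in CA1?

The obvious reading is that occlusion reduces membrane-associated α1 in CA1 and that the higher baclofen dose largely restores it.

Could cytosolic carryover into the membrane extract produce that pattern? Because α1 is a transmembrane protein with essentially no soluble pool, contaminating cytosol would add no signal and could only dilute it. To mimic a 40% fall, extra cytosolic protein would have to make up roughly 40% of each lane in the occluded saline group, yet be nearly absent from the sham and high-dose groups. With every sample going through the same extraction, that is implausible. Ordinary carryover would affect all groups similarly and leave their relative levels intact.

The straightforward reading therefore holds, provided the differences stand clear of the variation among your six rats per group. The extract includes internal membranes as well as plasma membrane, so “membrane-associated” is the right term. You could conclude that occlusion lowers membrane-associated α1 per unit protein by about 40%, and that 25 mg/kg baclofen for 21 days brings it close to sham.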